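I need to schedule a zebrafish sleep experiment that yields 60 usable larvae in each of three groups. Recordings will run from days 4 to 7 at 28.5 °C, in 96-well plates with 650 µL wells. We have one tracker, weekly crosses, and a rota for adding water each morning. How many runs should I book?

Two plates would hold everyone, but that rota implies a medium that never stays the same. Liquid that evaporates and is replaced in batches alternates between creeping concentration and quick dilution. My larvae would go through this daily, which is probably why refilled plates reportedly give less durable activity. I could reach my numbers and still have a poor final day.

I will budget for sealed plates instead, since larvae this young cope with them despite the seeming lack of air. That means filling to the rim, drying the rims, pressing on optical qPCR film, and cancelling the rota. Wells with bubbles must be excluded because they track badly, so a sealed pilot comes first to estimate losses. Two plates give 64 larvae per group, with only four to spare. If, say, a tenth are lost, I need three runs after the pilot, each containing all three groups.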